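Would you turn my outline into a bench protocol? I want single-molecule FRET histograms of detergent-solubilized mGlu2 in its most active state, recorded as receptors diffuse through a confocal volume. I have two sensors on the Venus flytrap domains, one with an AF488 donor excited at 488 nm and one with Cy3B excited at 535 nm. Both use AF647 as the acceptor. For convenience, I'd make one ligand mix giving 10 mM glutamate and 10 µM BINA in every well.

Make two mixes, one giving 1 µM BINA for the AF488 sensor and one giving 10 µM for Cy3B. Adding BINA to these samples raises the fluorescent background under 488 nm light, even though the ligand carries no label. This comes from working with the preparation and has not been put into numbers, but it should set your dose. A shared 10 µM mix would make your AF488 bursts harder to pick out.

The lower dose gives usable histograms, and alongside saturating glutamate it still drives the Venus flytrap domains to full reorientation. The trade works because fluorescence falls roughly in step with concentration, while receptor occupancy changes little near saturation.

For the AF488 sensor, proceed as follows.

1. Coat the wells with 1 mg/ml BSA for at least 1 hour.
2. Prepare Tris-buffered salts at pH 7.4 containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN.
3. Dilute the receptor into this buffer to 30 to 100 pM.
4. Add glutamate to 10 mM and BINA to 1 µM, using less of your usual stock.
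5. Begin with 25 µW at 488 nm and 12 µW at 635 nm.
6. Accept bursts with at least 40 photons, interphoton times no longer than 0.16 ms and a stoichiometry of 0.3 to 0.7.

Should background stay high, read protein-free wells at 488 nm containing buffer, buffer with solvent, and buffer with each BINA dose. A bright solvent needs replacing. If the solvent is clean and both doses are bright, try another lot or rely on your Cy3B sensor.

Give both concentrations wherever you show the two sensors together. At the bench, label one tube "AF488, 488 nm, 1 µM BINA final" and the other "Cy3B, 535 nm, 10 µM BINA final", and have each deliver 10 mM glutamate.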